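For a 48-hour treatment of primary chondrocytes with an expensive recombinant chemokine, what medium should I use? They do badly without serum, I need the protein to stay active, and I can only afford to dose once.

I'd use DMEM/F-12 with 1% heat-inactivated FBS, 1× ITS (insulin, transferrin and selenium) and 0.1% low-endotoxin, protease-free BSA. That is usually enough to keep a well-established chondrocyte culture healthy for 48 hours. Low serum limits the proteases that clip chemokines, while BSA reduces losses to plastic. Add fresh ascorbate-2-phosphate at 50 µg/mL if matrix production is a readout.

Grow the cells in their usual 10% serum to about 80 to 90% confluence, then give them a night in the treatment medium. Replace it with fresh medium when you dose, so that proteases secreted overnight are removed. Small wells save the most protein: use 100 µL in a 96-well plate or 250 µL in a 48-well plate, with PBS in the outer wells to limit evaporation. Without a known dose, 100 ng/mL is a reasonable start. Reconstitute as the datasheet directs, with carrier, and freeze single-use aliquots in low-binding tubes.

Before spending any chemokine, run the whole schedule with 0.5, 1 and 2% serum against your usual medium, and take the lowest level that preserves viability and morphology. If the cells need more, use it, since stressed cells will confound the result more than some protein loss will. If they cope well, ITS and BSA alone give a cleaner background. Leave out the insulin if you are measuring Akt signaling or subtle anabolic effects.

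Heat inactivation doesn't remove all protease activity, so check whether your chemokine is a DPP-4 substrate, as CXCL12, CXCL10 and CCL5 are. If so, sitagliptin at about 1 to 10 µM is cheap protection, provided the vehicle controls get it too. Avoid broad inhibitor cocktails, which harm cells, and heparin, which binds chemokines.

Finally, freeze some medium at 0, 24 and 48 hours. If the result is negative, testing it on responsive cells will show whether activity survived, whereas an ELISA may also count clipped, inactive protein. An early RNA sample at 6 hours will catch a response that fades.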